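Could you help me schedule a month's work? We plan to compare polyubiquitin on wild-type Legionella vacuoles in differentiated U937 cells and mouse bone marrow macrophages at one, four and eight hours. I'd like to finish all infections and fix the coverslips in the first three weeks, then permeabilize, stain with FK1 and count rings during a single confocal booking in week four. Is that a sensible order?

Your schedule commits every sample before you learn whether the signal can be picked out in each kind of cell. Detection by local contrast depends on what lies next to the object, and where that also takes up stain, real positives can be counted as negatives.

In your case the antibody sees cytosolic polyubiquitin as well as the vacuole's coat. Bone marrow macrophages have little of this background. Should your U937 cells have much more, their recruitment would look weak or late, and you'd find out with only fixed cells left, too late to separate vacuoles from cytosol.

It may well be fine. Both hosts usually yield some 55–80% positive vacuoles intact, although I wouldn't assume that range at every time point. Experience with U937 masking varies between labs, so you need your own answer.

Move one microscope session into week one. Stain intact cells of both types carrying wild type or the translocation-defective dotA mutant, and image them with the same unsaturated settings. If you can readily tell the strains apart, keep your schedule. If cytosolic glare hides the positive control, add time on each infection day to break both cell types gently, clear the nuclei, and spin the vacuoles onto coated coverslips before you fix anything.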